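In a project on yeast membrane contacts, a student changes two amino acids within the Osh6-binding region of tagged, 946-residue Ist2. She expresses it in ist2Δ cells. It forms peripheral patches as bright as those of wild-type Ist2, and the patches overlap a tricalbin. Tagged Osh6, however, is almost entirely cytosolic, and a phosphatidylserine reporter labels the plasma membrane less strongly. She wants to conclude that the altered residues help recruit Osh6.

**Which step matters most?** Compare the mutant's localization and brightness with wild-type Ist2 before interpreting its phenotype. She has done so, and they match. She should then measure cortical relative to cytosolic Osh6 in both strains, because some Osh6 is cytosolic even in normal cells.

**When would such a phenotype be misleading, and is it here?** Trouble arises when removing an anchor frees one end of Ist2's long disordered linker. The protein can then mislocalize and appear to aggregate, so a defect may mean only that little functional protein remains. Her protein is full length and keeps both anchors, so that cause is absent. Evidence for the anchoring requirement comes from one tether and is mixed across labs, which makes direct imaging of several transformants the sensible check.

**What may she conclude?** She may accept the ordinary reading that these residues are needed for normal Osh6 recruitment, with the reporter suggesting impaired transport. No redesign is called for. Testing growth of ist2Δ psd1Δ cells without ethanolamine would give an independent measure of function.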